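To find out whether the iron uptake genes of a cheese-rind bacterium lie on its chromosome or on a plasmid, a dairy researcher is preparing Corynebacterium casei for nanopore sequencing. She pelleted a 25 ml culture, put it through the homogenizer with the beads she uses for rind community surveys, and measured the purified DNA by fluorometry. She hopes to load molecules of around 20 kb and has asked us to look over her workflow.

Homogenizing probably shortened her DNA, yet detergents alone may leave corynebacteria intact. Zymolyase contains protease besides glucanase and, with detergents, can free roughly 20 kb DNA from C. glutamicum. Its usefulness in C. casei is uncertain, so she should pilot fresh pellets with and without 30 units of Zymolyase 100T. Each needs 2 ml of buffer (2% each SDS, Triton X-100 and Tween-80; 5 mM DTT; 2 mM EDTA; 250 mM NaCl; 1 mg/ml RNase A). After incubating at 50°C (30 minutes) and then 37°C (3 hours), she should purify gently and compare yield and length.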